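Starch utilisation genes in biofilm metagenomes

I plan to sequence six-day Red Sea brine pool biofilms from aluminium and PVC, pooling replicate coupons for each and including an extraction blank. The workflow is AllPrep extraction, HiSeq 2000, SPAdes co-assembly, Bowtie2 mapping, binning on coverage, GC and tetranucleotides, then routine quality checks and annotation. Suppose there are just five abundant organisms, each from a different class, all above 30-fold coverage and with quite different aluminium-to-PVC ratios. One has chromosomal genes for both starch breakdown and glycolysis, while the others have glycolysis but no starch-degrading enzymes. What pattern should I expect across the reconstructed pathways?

Let's follow the starch genes from coupon to pathway table and see whether they could get lost or end up with the wrong owner. We have five genomes from different classes, so they share little sequence similar enough to confuse SPAdes or Bowtie2. Above 30-fold coverage, we should assemble most of each chromosome, with breaks mainly at repeats.

Could we put the starch contigs in the wrong bin? Pooling leaves us only two coverage measurements, which would matter if two organisms had similar abundance profiles and similar composition. Here the aluminium-to-PVC ratios are quite different, and GC and tetranucleotides give us further separation. Because the genes are chromosomal, their coverage should track their host's on both materials. A recently acquired island on a short contig might go unbinned, but we would have to lose essentially all the diagnostic genes to erase the pathway, which is unlikely at this depth.

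Could annotation make the other four look like starch degraders? Broad categories such as starch and sucrose metabolism include common enzymes like phosphoglucomutase, so we may see scattered hits in every bin. Those would mislead us only if we counted any hit as a pathway. Once we look for the actual depolymerising enzymes, such as amylases and pullulanases, the four have nothing to offer, since we have supposed that they lack them.

So we should expect five well-separated, largely complete bins, with glycolysis in all five and starch breakdown connected to glycolysis in just one. An occasional missing step could reflect an assembly or annotation gap without changing that pattern. The starch genes will be relatively more abundant on whichever material their host favours. We can read this as one organism having the genetic potential to use starch directly, while whether it does so, or releases sugars to its neighbours, remains a separate question.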